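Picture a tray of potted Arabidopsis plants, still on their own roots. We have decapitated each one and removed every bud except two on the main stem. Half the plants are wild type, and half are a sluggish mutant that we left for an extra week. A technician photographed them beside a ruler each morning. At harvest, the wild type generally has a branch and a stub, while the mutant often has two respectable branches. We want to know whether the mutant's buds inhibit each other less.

Your instinct will be to divide the longer branch by the sum of both. That is the relative growth index, where 0.5 means equality and 1 means complete dominance. But imagine a plant with branches of 57 and 3 mm, scoring 0.95. Its leader now stops, and the stub grows to 43 mm. You harvest a score of 0.57 from a plant that had shown almost total dominance. Nor does the extra week guarantee matched stages, since starting time and growth duration can change separately.

So get out those photographs. For each plant, plot upper against lower bud length and join the days in order. Travel along the diagonal means the buds grew together, which suggests weak competition. Travel along an axis means dominance. An axis followed by a sharp turn toward the diagonal means they took turns. Count each pattern by genotype, and check against time whether the second bud started only as the first slowed.

Such handovers occur in explants of certain Arabidopsis lines. We don't know their frequency in rooted plants, so you must look.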